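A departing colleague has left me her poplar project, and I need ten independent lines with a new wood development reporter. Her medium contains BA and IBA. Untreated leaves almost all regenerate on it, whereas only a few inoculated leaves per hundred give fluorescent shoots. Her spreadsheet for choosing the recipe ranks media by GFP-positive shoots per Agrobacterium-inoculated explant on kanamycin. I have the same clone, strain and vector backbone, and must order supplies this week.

A transgenic shoot appears only when a cell receives the DNA, survives selection and then forms a bud. A large drop from the untreated regeneration rate is therefore unsurprising.

The drop would worry me if the recipe had been chosen only on untreated leaves and the inoculated ones stalled as glowing callus. Infected cells under selection can have different hormone needs. In that case I would test other auxins at closely spaced doses, carrying each mixture through to shoots.

Her spreadsheet settles the matter, though. She selected this medium on inoculated tissue under kanamycin, scored the very outcome I need, and obtained transgenic shoots in my clone. Another screen would take months to answer the same question.

I'll order her ingredients and follow her recipe. To size the job, I'll divide ten by her rate of confirmed plants per inoculated explant and add a margin, since bud counts overlook rooting losses. I'll spread the work over several infections, include uninoculated selection controls, and confirm each rooted line.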